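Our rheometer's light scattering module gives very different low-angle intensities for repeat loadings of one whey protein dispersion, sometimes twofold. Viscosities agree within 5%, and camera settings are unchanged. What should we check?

My best bet is a varying handful of bubbles or large protein aggregates in the beam. They can dominate low-angle scattering while occupying too little volume to affect viscosity. Next come residue or condensation on the glass, then a plate or beam stop that shifts between loadings.

To separate these, first load filtered water three times, cleaning as usual and turning the lower plate between loadings, since each patch of glass can scatter differently. If the blanks vary by anything like as many counts as your samples, it's the optics. Wash with warm detergent, rinse with water before any ethanol so you don't fix protein onto the glass, and check the stop's centring.

With steady blanks, load the sample and rotate slowly. Occasional flashes suggest bubbles or clumps, while one exactly every revolution suggests a mark on the plate. Hydrate powder overnight in the fridge, bring it to measuring temperature, and spin at about 2,000 g for five minutes. Load from mid-tube by reverse pipetting. If aggregates are what you're studying, degas gently instead and invert slowly before each sampling. A trend with loading order points to settling or ageing in the stock.

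Keep the gap, rest time and lower plate orientation fixed, subtract a fresh blank, and average about 50 frames during slow rotation to smooth out speckle. If variation persists, report the mean and spread of five loadings and rely on the angles that reproduce.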